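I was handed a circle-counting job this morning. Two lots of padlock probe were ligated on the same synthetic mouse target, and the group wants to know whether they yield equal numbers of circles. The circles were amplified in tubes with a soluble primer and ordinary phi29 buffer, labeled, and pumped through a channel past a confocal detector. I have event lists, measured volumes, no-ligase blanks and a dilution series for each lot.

A count of rolling circle products stands for a count of circles only if each product registers once. I should therefore ask whether anything here breaks that link.

I know it breaks when products grow tethered to streptavidin-coated glass in plain buffer. They flatten into weak, uneven shapes with multiple peaks and get overlooked or divided. For that format I would amplify with 15% PEG 4000.

These products, however, grew free in tubes and were still suspended when measured. They had no coated slide to spread across. PEG is not known to help amplification in solution, though the evidence is only preliminary, so I see no reason to repeat the reactions.

I will analyze the files as usual. I will apply one event threshold to everything, divide counts by measured volume and subtract the blanks. Then I will keep the range where counts scale with dilution, correct for the dilution factor and report the ratio between the lots with its uncertainty. The buffer can stay as it is.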